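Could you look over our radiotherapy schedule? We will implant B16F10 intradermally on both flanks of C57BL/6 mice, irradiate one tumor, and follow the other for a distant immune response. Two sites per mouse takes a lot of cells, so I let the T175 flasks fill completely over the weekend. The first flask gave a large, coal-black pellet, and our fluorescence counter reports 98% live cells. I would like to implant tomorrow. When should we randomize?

If you implant tomorrow, you could credit radiation with suppressing distant tumors that were never going to grow well. Full flasks and a coal-black pellet point to overgrown B16F10, probably shifted toward a differentiated, slower state. Your counter tests membrane integrity and cannot see that change. Both flanks would receive the same weak inoculum.

Postpone, discard these flasks, and thaw another vial into DMEM with 10% serum. Make the first split at 50–60% confluence and use the cells after three to five passages, never letting them reach 80%. Supply the second flank by growing extra flasks. Look at every pellet: you want gray to white, and black means starting over. Since medium and subline also affect shade, keep a sparse flask for reference and record color against tumor size.

Inject 2 × 10^5 viable cells per site, at least 95% viable, within an hour of putting them on ice. On day 4, expect most tumors to measure 2–4 mm. Apply a previously written rule excluding mice with either tumor under 2 mm, and then randomize.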